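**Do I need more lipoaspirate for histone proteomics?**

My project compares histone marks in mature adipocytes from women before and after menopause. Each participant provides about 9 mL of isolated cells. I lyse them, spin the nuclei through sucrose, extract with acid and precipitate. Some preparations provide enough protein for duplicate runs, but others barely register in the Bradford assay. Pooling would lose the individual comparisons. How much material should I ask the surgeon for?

You probably have enough already. The likely loss is at the nuclear step, which can be inefficient and erratic with fat cells. Dropping it may double or triple your protein. It also buys little purity, since a cell that is over 95% fat probably has little cytoplasmic protein to wash away.

1. Add 0.33 M sulfuric acid directly to the drained, intact cells. One packed-cell volume is a reasonable first guess.
2. Dounce five times without delay.
3. Remove the oil after 10 minutes at 250 × g.
4. Transfer everything else, with the pellet resuspended, to a new tube and turn it gently for 2 hours at 4°C.
5. Spin for 60 minutes at 100,000 × g and 4°C, then precipitate the soluble protein with 25% trichloroacetic acid.

This has not been widely validated, and your gain depends on how much your present protocol loses. Divide one participant's cells between the two routes and immunoblot for H3 and H2B beside unextracted cells, with every lane representing the same number of cells.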